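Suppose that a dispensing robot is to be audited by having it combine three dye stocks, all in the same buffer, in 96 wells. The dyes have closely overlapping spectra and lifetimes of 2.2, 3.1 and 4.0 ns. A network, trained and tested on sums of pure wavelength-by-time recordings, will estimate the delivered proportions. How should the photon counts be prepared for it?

Notice that the method will be taught and examined with material from one source. Whatever that source leaves out is missing from both stages, so passing the examination gives false assurance. In hospital laboratories, two different stains can both miss yeast in a blood culture, possibly because the sampled drops contain none of the sparse or clumped cells.

Here neither set of sums contains the small departures found in real mixtures. If each matrix receives just one scale factor, the network will probably depend on slight spectral differences and mistake those departures for changed proportions. An accurate robot could be blamed for withholding a dye.

The preparation that helps is a particular finding about this measurement, with modest evidence behind it: bring every wavelength's decay to the same height. Subtract background, crop from the peak and keep about 10 ns. Divide references by their concentrations and sum them before any channel scaling. Remove dim channels with one fixed mask, then divide each surviving decay by its peak. Process the wells identically, and measure the error on hand-weighed mixtures before judging the robot.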